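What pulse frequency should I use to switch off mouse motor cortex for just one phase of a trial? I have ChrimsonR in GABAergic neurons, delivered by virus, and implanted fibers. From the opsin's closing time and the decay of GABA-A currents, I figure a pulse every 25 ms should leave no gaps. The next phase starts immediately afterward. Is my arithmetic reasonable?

Record at 5, 10, 20 and 40 Hz in awake mice, and take the lowest rate that gives near-complete silence with quick recovery. Your arithmetic omits the circuit, which can remain inhibited long after those currents should have decayed. Pulsing every 25 ms may therefore knock out the next phase as well. With 2 ms, 2 mW pulses, one every 100 ms can suffice in motor cortex, whereas the superior colliculus may need one every 50 ms. These values are only lightly tested, so measure each region you target.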